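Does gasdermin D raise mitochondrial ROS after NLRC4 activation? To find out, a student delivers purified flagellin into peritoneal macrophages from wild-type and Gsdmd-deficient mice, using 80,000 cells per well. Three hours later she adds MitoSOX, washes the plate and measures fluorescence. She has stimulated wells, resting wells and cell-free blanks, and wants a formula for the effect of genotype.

The essential step is to repeat the experiment with and without 5 mM glycine and verify that it equalizes lysis. The reason emerges from how a reading arises.

1. Let a well contain n cells at reading, each contributing brightness b, above a blank B. Its reading is M = B + nb.

2. Subtract the blank and divide by the corresponding resting well. This gives Y = (M − B)/(M₀ − B) = (n/n₀)(b/b₀). Only b/b₀ describes ROS per cell.

3. Pyroptosis makes n/n₀ smaller in the wild type. Suppose a third of those cells remain and each brightens sixfold. Then Y is 2, exactly as for knockouts that all remain and merely double. Normalizing to resting wells cannot separate these cases.

4. We therefore need comparable n/n₀ without removing the activity being tested. Glycine restrains membrane rupture yet permits gasdermin D pores to operate. Add it to resting and stimulated wells of both genotypes one hour before flagellin, and to every later solution.

5. Test that assumption using lactate dehydrogenase in supernatants taken before staining. Percent release equals 100 × (sample − resting)/(fully lysed − resting). With glycine, the genotypes should roughly agree. If they differ, use less flagellin or an earlier endpoint. Compare cell counts as well, because apoptosis and detachment can still reduce n.

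6. Load 2 µM MitoSOX for 30 minutes at 37°C, wash gently and measure at 510/580 nm. Calculate D = Y(wild type) − Y(knockout) separately for each glycine condition.

7. The quantity D(with glycine) − D(without glycine) is the interaction, tested by two-way ANOVA across independent experiments. A positive D emerging with glycine supports a gasdermin D contribution that rupture had obscured. A D near zero with matched lysis argues against a large contribution at three hours.

This approach has little validation, so check that b means what you assume. Glycine should leave resting fluorescence alone, MitoTEMPO should reduce the response, and images should show that nuclei are not supplying the signal.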